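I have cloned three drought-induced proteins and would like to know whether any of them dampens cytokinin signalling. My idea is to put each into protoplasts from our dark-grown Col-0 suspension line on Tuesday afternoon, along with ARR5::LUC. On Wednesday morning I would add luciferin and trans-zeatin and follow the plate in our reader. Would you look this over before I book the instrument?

Book it for Tuesday and transfect that morning. By Wednesday, high basal luciferase would obscure most of the hormone's effect. Start readings with 200 µM luciferin six hours after transfection, add 1 µM zeatin or mock at hour seven, and record for another ten hours.

Add 1 µg ARR2 plasmid to your 3 µg reporter per 200,000 cells, too. Even fresh cells induce the reporter only weakly, and this B-type regulator gives your proteins a substantial response to suppress. Judge each by how far it reduces the zeatin-minus-mock area relative to ARR2 without candidate.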